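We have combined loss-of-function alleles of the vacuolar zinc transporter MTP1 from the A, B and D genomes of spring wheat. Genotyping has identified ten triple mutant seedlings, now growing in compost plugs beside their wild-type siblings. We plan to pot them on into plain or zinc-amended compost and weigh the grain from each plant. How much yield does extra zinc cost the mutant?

Start from how a grain weight arises. Grain requires working anthers and carpels, which receive the zinc that stem nodes let through. Without MTP1, nodes stop holding back the surplus, so even plain compost roughly triples floral zinc and can sterilize both sexes. Your comparison becomes zero minus zero, whatever the replication.

Soil with half the zinc restores height but still gives no selfed seed. The baseline must therefore be far lower, and each source of zinc dictates a step.

1. Plugs carry zinc, so wash the seedlings' roots completely clean.
2. Soil supplies zinc, so transplant both genotypes into equal volumes of sand and perlite.
3. Feed adds zinc, so use an otherwise complete solution at pH 5.8 with 0.005 µM ZnSO₄, about a hundredth of normal, three times weekly until maturity.

Mutants should then set seed like their siblings, giving you a yield that zinc can reduce. Pilot increasing doses from there, because the fertility threshold is unknown. Evidence for this rescue is thin, so confirm baseline seed set in your cultivar.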